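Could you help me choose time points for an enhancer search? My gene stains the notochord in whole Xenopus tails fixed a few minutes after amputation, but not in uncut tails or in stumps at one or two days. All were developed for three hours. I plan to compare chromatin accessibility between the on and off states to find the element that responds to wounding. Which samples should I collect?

Your only positive sample is also the only one with an open notochord, and a few minutes is very little time for new transcript to accumulate. Intact and healed notochords keep reagents out, so your proposed comparison might contain no off state at all.

Before collecting chromatin, rebuild the staining protocol around the healed stumps. Give them proteinase K for 15 minutes, piloting from 10 µg/mL at room temperature to keep the blastema and its covering intact. Extend each PBS wash, containing 0.2% Tween, to 10 minutes. Replace the three-hour reaction with approximately 24 hours in BM Purple with levamisole, or less if sense controls colour. Run fresh cuts alongside, expecting possible saturation.

Also remove tails from tadpoles that are already fixed. Antisense-specific notochord signal there would show expression without wounding.

These timings have modest, qualitative backing and may leave access uneven, so do not rank stages by darkness. Choose chromatin samples only where hybridization on sections or a reporter confirms a real change.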